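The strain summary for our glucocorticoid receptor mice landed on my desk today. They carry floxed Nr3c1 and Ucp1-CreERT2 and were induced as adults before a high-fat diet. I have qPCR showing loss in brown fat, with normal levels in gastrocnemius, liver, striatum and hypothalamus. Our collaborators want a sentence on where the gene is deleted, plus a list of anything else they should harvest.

I could suggest adrenals and thymus, but guessing would skip places like the choroid plexus, where this driver can recombine despite results like ours. I'll request a Rosa26-tdTomato cross first, treated identically and imaged broadly, with ventricles and plexus preserved. Whatever glows gets dissected separately from knockouts for Nr3c1 deletion PCR. The plexus evidence is slim and qualitative, so I can't assume gene loss.

My sentence will read: "Among five tissues tested, mRNA fell only in brown fat; choroid plexus, where this line reportedly labels a small fraction of cells, was not examined."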